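A tube of tobacco lysate can make fluorescent reporter while lacking the engineered enzyme supposedly needed to load an unnatural amino acid for it. Plant enzymes probably do the loading, so adding the engineered one may bring little gain.

Similarly, a shortened DNA-unwinding enzyme can run with no ATP added, probably on nucleotide retained through purification, and so appear independent of fuel. Both cases suggest that leaving something out of a recipe does not ensure that its activity is absent.

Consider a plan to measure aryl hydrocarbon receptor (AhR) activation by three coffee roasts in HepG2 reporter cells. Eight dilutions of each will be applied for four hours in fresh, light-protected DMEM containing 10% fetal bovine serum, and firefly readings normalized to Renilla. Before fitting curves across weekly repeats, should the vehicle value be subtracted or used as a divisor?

The vehicle wells omit coffee, but the medium supplies AhR activation much as the lysate supplies loading. Division will understate induction, and subtraction cannot restore response range already used up. DMEM can read 200–300 times above phosphate-buffered saline (PBS) despite protection from light, and bovine serum cancels an unpredictable share, from a third to nearly everything.

The source must be removed before either calculation helps. Rinse the cells, apply the dilutions in warm calcium- and magnesium-free PBS with matched water content, and check attachment after four hours. Divide by the PBS vehicle mean. Repeat the key doses in pure adult human serum against its own vehicle, and analyse the fluids separately, because they can put agonists in opposite orders.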